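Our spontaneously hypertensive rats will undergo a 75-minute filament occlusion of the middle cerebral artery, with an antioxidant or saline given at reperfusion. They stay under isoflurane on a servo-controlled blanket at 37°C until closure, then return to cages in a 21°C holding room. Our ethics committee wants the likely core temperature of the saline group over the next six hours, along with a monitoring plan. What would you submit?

Most people would start the curve at 37°C and let it climb toward 39°C, reasoning that isoflurane clears quickly and stroke causes fever. Neither reason is dependable. Temperature control can remain impaired after waking, and fever depends on ischemia reaching the hypothalamus. Your strain may manage only 37–38°C after occlusion even with heated recovery.

Submit a predicted drop to around 34.5°C about 45 minutes after waking, with a slow return toward 37°C over several hours. State that this is extrapolated from animals without stroke.

To check it, pilot sham and occluded rats with implanted loggers sampling every five minutes, and note the air temperature at the rack. For the main experiment, set cages half on a 37°C mat for about six hours. Log through 24 hours, adding more warming if needed. Compare each rat's minimum, its timing and the minutes below 36°C between groups, checking absolute temperatures as well. Because cooling protects the brain, any antioxidant benefit should be confirmed in rats shown to have stayed normothermic.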